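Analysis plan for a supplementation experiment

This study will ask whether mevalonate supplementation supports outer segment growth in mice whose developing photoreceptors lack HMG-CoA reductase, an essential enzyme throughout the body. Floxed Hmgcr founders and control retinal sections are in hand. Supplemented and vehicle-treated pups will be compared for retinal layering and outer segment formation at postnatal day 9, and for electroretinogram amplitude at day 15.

Only knockouts made with the 219-kb BAC-Crx-Cre will be analyzed, after tdTomato reporting confirms recombination in photoreceptors and none in pigment epithelium. The 12-kb promoter Crx-Cre also deletes in that epithelium and the brain and can cause whorls and systemic illness, so apparent benefit could reflect rescue of other tissues. Electroretinograms would not distinguish these possibilities. Outer segment formation will be the primary endpoint, because it can fail with the BAC driver despite normal lamination and growth. That expectation derives from one gene pair, so whorls or stunting will trigger testing for deletion elsewhere.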